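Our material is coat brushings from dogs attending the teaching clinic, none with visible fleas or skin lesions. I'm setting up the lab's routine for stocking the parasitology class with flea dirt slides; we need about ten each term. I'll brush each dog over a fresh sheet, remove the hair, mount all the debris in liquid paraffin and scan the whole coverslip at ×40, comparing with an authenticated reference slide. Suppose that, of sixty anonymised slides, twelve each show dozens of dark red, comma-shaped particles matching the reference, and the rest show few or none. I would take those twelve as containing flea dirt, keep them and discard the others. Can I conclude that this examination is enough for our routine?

The routine needs to deliver about ten slides containing recognisable flea dirt. Genuine material should appear as dark red, comma-shaped or coiled particles of dried blood, matching the reference. The issue is whether twelve slides could look like this without containing it.

Soil, plant fragments and skin scale are the likeliest contaminants, while crusts of dried blood could supply the colour. These are generally irregular, fibrous or flaky, and the dogs have no visible lesions to shed crusts. An occasional fragment might pass, but dozens sharing both the colour and the shape of authenticated material are not plausibly accidental.

The absence of visible fleas does not conflict with the identification. Fleas are easily missed or removed by grooming and treatment, while their faeces remain in the coat. A fresh sheet limits carry-over, and any flea dirt transferred on a brush would still be genuine teaching material, since no diagnosis is attached to these anonymised slides.

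The preparation could matter if it altered the particles. Flea dirt disperses in water, but dried blood does not dissolve in liquid paraffin, so its shape should be preserved. Particles a few tenths of a millimetre long are readily seen at ×40, and scanning the whole mount avoids dependence on a chosen field. A damp-paper test would consume material and show only that blood is present, adding little to the distinctive morphology.

Some discarded slides may contain a little flea dirt. That would matter for diagnosis or a prevalence estimate, but sparse slides are poor teaching specimens, and losing them costs nothing once the quota is met. Twelve from sixty meets it, although the number of dogs needed may vary with the season.

The examination is therefore enough for this routine. Keep the twelve slides and discard the others as planned.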